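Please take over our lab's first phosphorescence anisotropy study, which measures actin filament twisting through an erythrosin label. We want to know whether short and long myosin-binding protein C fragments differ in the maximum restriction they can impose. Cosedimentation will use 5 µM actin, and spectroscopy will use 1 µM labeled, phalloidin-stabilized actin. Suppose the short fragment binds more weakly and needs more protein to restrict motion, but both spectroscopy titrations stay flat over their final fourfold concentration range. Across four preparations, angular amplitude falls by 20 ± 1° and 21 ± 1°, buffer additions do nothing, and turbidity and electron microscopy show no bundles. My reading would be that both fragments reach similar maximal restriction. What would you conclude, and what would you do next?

The reported quantity is a fall in angular amplitude, calculated from the anisotropy decay of erythrosin on actin. For it to represent maximal restriction, added fragment must have reached its full effect, and the anisotropy change must come from the motion of individual filaments.

Incomplete binding is the obvious way to break that link. The short fragment binds more weakly, and a given fragment-to-actin ratio will not produce the same occupancy at 1 µM actin as at 5 µM. That would matter for comparing restriction per bound molecule. The question here concerns maxima, however, and each spectroscopy titration supplies its own plateau. A curve still well short of saturation would rise appreciably over a fourfold concentration range, and neither does.

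Bundling could immobilise filaments and drive both samples to a common value, but turbidity and electron microscopy both argue against it. Dilution or solvent effects are covered by the buffer additions. Changes in the amount of polymer are unlikely with phalloidin present. Phalloidin and the label may influence flexibility, but they are shared conditions and simply define the system being compared.

A common plateau could also arise if the measurement ran out of range. That would require the remaining motion to be nearly undetectable, which would be evident in the decays already fitted, and nothing described suggests it. Local immobilisation of the dye cannot be strictly excluded with one probe, but this is a general limit of the method, with no sign here that it conceals a difference between fragments.

Finally, falls of 20 ± 1° and 21 ± 1° across four preparations leave room for a difference of a few degrees, depending on what the errors represent. They support similarity without establishing exact equality.

The proposed reading stands with good confidence: both fragments impose similar maximal restriction on labelled, phalloidin-stabilised actin, and the short fragment needs more protein to get there. No additional experiment is warranted. The next step is to write up both titrations and the plateau difference with its confidence interval, presenting cosedimentation as the separate measure of affinity.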